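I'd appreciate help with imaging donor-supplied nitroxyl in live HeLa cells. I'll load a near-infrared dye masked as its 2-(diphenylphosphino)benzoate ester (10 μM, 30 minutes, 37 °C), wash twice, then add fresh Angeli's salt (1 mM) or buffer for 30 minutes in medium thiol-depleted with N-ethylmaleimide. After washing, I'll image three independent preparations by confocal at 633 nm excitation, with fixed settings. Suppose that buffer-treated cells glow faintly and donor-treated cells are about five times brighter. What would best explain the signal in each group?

The phosphinobenzoate ester is what determines selectivity here. Nitroxyl reacts with the phosphine to form an aza-ylide, which attacks the neighbouring ester and releases the fluorescent dye. Cells contain plenty of glutathione and some may contain ascorbate, so it is reasonable to ask whether these could unmask it too. They have no efficient way to do so: the phosphine is itself a reductant, and neither compound can form the ylide. Both groups also contain the same cellular reductants and receive the same N-ethylmaleimide treatment, so any slow cleavage would contribute to both backgrounds and would not explain a fivefold difference.

The faint glow in buffer-treated cells is best explained by residual fluorescence of the masked dye, plus a little free dye from ester hydrolysis and a small amount of autofluorescence, which is low at 633 nm. It is not evidence of endogenous nitroxyl.

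The brighter signal in donor-treated cells is best explained by nitroxyl from Angeli's salt entering the cells and unmasking the probe. The donor has a half-life of roughly a few minutes at 37 °C and neutral pH, so release will be essentially complete within your incubation, and its coproduct, nitrite, does not trigger the probe under these conditions. Thiol depletion helps by removing a major competing sink for nitroxyl. A consistent fivefold increase across your three preparations would show that you are imaging donor-supplied nitroxyl in live cells.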